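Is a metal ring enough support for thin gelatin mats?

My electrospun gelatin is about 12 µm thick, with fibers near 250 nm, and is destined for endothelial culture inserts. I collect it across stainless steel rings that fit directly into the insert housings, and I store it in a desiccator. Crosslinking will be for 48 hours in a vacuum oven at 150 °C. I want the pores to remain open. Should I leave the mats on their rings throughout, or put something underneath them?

Leave them on the rings. Gelatin fibers tend to fuse when crosslinked in humid air, such as the vapor above aqueous glutaraldehyde. That is when a thick, sacrificial polyvinylpyrrolidone underlayer is useful, apparently because it takes up water. Your vacuum oven removes water, so that cause of fusion is absent, and your rings already take care of mounting.

Load the dry mats, evacuate before heating, run your cycle, and cool under vacuum. Fit the rings into the housings before wetting. As usual, soak a spare for the full culture period and check its integrity and pores.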